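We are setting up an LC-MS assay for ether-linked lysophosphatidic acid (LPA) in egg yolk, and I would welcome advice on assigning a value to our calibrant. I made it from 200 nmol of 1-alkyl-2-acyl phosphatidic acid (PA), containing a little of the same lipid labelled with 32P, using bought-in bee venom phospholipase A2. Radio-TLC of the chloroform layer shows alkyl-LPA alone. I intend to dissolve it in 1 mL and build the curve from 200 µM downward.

Measure the LPA in the vial before making any dilutions. Either assay its lipid phosphate or divide its counts by the precursor's specific activity, adjusted for decay. If you assign 200 µM to a weaker solution, every yolk result will be proportionally too high.

Disappearance of PA cannot supply that value. Besides ordinary extraction losses, bee venom enzyme can dephosphorylate some of the product, and an ether linkage offers no protection. The freed 32P goes into the water, while unlabelled alkylglycerol stays with your calibrant. Radio-TLC still shows only LPA. Counting remains valid because the surviving molecules keep their specific activity.

A contaminating phosphatase is the likely cause, but it has only been inferred, and its extent must be checked for your lot. Digest a small portion beside an enzyme-free sample, separate aqueous phosphate from LPA by chromatography, and express the extra phosphate counts as a fraction of input. Also run the extract against alkylglycerol in 60:40:1 hexane/diethyl ether/acetic acid and visualise it with primuline. If that lipid shows up, purify the LPA band and assign the concentration afterwards.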